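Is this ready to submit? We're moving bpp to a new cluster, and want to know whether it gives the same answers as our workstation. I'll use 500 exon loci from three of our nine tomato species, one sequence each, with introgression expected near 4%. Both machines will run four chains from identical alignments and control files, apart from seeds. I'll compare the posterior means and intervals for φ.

All your repeats use a single species set and model, which ordinarily makes a result look safer than it is, because those choices never get challenged. With one sequence per species, bpp can decisively support a few percent of introgression and then withdraw that support when species or other gene-flow events are added. Your tomatoes may well behave that way.

But that misleads only someone drawing conclusions about the plants, and you're asking about two computers. Identical inputs define the same posterior on both, however poorly it reflects tomato history. Submit it as it stands. Check convergence as usual, and pass the installation if the machines differ no more than the chains on one machine do.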